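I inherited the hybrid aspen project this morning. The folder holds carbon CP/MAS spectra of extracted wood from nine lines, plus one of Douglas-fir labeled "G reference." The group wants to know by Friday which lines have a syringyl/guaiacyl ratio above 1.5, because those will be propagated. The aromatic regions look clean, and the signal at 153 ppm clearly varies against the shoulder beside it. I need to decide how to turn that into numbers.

A cutoff needs more than a ranking. Subtracting the fir would roughly preserve order but about halve my ratios and bunch them together, probably because its own 153 ppm shoulder cancels real S. I could reject good lines.

Constrained fitting matches HSQC and pyrolysis mass spectrometry much better. I'll fit one typical spectrum with S at 153 ppm and G at 148.5 and 146.5 ppm, then refit all nine, changing only amplitudes. S/G is the S area over both G areas combined. This hasn't held in every lab, so I'll request HSQC on the borderline lines.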